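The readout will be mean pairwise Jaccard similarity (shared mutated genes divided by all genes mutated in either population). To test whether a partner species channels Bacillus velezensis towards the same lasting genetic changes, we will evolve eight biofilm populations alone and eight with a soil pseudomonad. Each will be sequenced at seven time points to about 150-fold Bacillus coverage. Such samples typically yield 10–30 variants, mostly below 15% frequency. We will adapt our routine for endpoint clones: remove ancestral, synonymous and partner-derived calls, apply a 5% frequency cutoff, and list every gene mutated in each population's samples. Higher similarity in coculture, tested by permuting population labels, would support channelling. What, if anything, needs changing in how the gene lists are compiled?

At 150-fold coverage, a 5% variant has seven or eight supporting reads, while random errors should usually contribute less than one. Your cutoff is therefore reasonable for detection. Removing ancestral and partner-derived calls addresses the obvious sources of false sharing, and because the coverage refers to Bacillus, the partner does not dilute it. Permuting whole populations also respects the dependence among pairwise comparisons.

The harder issue is what earns a gene its place on a list. An endpoint clone carries mutations from a lineage that survived. Pooling seven population samples admits anything that ever crossed 5%, including lineages that soon disappeared. With 10–30 variants per sample, each population contributes 70–210 calls, some repeated. Most are below 15%, so a sample may have only a handful of common variants, and Jaccard similarity gives a brief appearance at 6% the same weight as fixation.

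That could reverse your result. Suppose two populations share all five of their lasting changes, but each also has 40 private, transient ones. Their similarity is 5/85, or 0.06, although their lasting changes are identical. Another pair sharing only two of five, with five private transients each, scores 2/18, or 0.11. If the partner alters Bacillus population size or lineage turnover, it could shift similarity without channelling anything lasting. The permutation test would faithfully detect that shift, but could not tell you its cause.

Simply raising the cutoff would still admit lineages that rose and then vanished. Demanding fixation would discard types that coexist stably in a biofilm. The lists need evidence of persistence, which your time series already provides.

Keep your call filters, but list a gene only if its mutations have a combined frequency of at least 10% in both of the final two samples. That is about 15 reads, twice your detection cutoff, and combining alleles retains genes in which one mutant replaces another. Fix this rule before comparing treatments, then run the Jaccard and permutation analysis on those lists.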